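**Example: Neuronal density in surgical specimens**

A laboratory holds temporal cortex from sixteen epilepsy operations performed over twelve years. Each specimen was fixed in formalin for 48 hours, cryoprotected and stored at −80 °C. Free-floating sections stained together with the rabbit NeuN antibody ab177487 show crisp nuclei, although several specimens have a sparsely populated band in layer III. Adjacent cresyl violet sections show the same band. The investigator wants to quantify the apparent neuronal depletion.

Sparse NeuN labeling can mislead when tissue has spent years in formalin. In that setting ab177487 may fail, and an antibody proven in old material, such as ab104224, is preferable. These specimens, however, were each fixed for two days, and their years in the freezer added no formalin exposure.

Keep the antibody and read the band as reduced neuronal density. Outline layer III on coded slides, count with uniform sampling rules, and report one density per patient. Since staining varies among laboratories, check the run's positive control as usual.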